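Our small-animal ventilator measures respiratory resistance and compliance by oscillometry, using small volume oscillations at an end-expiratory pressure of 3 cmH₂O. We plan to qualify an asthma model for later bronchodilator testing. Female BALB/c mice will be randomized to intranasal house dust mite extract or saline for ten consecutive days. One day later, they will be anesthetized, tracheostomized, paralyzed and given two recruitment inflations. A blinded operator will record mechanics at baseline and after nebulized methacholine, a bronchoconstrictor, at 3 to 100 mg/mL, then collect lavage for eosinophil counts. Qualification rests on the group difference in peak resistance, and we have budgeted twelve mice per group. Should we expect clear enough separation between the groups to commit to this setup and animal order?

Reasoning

Ten consecutive days of house dust mite is a short exposure, so is it long enough? BALB/c mice readily develop type 2 airway inflammation, and ten days allows sensitization and eosinophil recruitment. Testing a day after the last dose should catch active inflammation. Baseline resistance may barely change, but the endpoint is the methacholine response. Because airway resistance varies roughly with the inverse fourth power of radius, just 15% more narrowing raises it about 1.9-fold.

Could handling create or hide that gap? The controls receive the same intranasal dosing, anesthesia and surgery, while randomization and blinding limit bias. Paralysis removes breathing effort without blocking the muscarinic receptors on airway smooth muscle. The cannula contributes essentially the same resistance in both groups, so it cancels from the comparison.

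Might inflamed lungs start at a lower volume, or might the ventilator stretch the constriction away? Mucus and edema favor airway closure, but two recruitment inflations and a common end-expiratory pressure of 3 cmH₂O standardize the starting conditions. Those inflations precede the challenge, and the small measurement oscillations should cause little bronchodilation. Any extra closure during methacholine is part of the asthmatic response. Nor do I expect the top dose to make the groups converge, since thickened walls and secretions leave a smaller lumen even at equal muscle shortening.

Are twelve mice enough? The standard error of the group difference is the standard deviation times the square root of two twelfths, or 0.41 standard deviations. That gives about 80% power for a gap of 1.2 standard deviations. If peak resistance rose by 70%, with a pooled standard deviation of 40% of the control mean, the gap would be 1.75. Even after losing two mice per group, power in that illustration would be about 95%.

Yes, I would expect clear separation, and I am fairly confident that this design will show it. Go ahead with the setup and the order of twelve mice per group as planned.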